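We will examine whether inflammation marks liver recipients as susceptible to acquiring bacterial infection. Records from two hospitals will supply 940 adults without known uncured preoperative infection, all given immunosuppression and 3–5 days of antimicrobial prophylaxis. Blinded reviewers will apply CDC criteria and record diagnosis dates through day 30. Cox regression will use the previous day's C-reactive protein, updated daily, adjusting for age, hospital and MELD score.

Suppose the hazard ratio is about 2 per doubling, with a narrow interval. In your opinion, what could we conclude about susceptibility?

Let's imagine we report that inflammation marks susceptible recipients and turn out to be wrong, despite blinded review and a narrow interval. Working backwards, we reach the event date. We want the day infection was acquired, but we have recorded the day it was diagnosed.

Let's draw one patient's timeline. An abdominal collection becomes infected on day 7, and CRP climbs on day 8. Immunosuppression blunts the fever, so imaging and cultures establish the diagnosis on day 11. Our model takes the high CRP on day 10 as belonging to an uninfected person about to acquire infection, although the infection produced it. Reviewers can apply the CDC criteria perfectly without fixing this, and excluding preoperative infection does not touch it.

Could this produce a hazard ratio of 2 per doubling? CRP starts rising within hours and can double several times in two days, while diagnosis commonly takes days, especially when prophylaxis partly suppresses signs and cultures. Our one-day lag therefore falls inside the illness for many cases, probably most. That could generate the whole association with no difference in susceptibility.

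We also have surgical injury, bile leaks and reoperation, which raise both CRP and infection risk and are poorly captured by MELD. These would matter for a causal claim, although CRP could still be a valid risk marker through them. Timing is the more fundamental problem.

We could conclude that high CRP signals an imminent infection diagnosis, most likely in large part because it detects infection already under way. We could not conclude that it marks susceptibility to acquiring one. To approach that, we would date onset from the earliest clinical evidence, lengthen the lag to roughly five to seven days, and examine pretransplant CRP. An association that fades with longer lags would favour early detection, while one that persists would make susceptibility more credible.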